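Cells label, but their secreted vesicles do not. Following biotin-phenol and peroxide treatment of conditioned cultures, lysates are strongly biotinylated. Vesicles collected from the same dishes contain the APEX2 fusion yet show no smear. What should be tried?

Try pelleting the vesicles before labelling them. Most were probably secreted before the peroxide pulse, and vesicles in medium can stay unlabelled despite carrying APEX2. Dilution is the suspected cause, though serum catalase and pyruvate also remove peroxide. Concentrating afterwards will not help.

Clear untreated conditioned medium (vesicle-depleted serum) at 300 g for 10 minutes and 2,000 g for 20, ultrafilter tenfold, and polymer-precipitate. Without disturbing the pellet, incubate with 500 µM biotin-phenol in azide-free PBS for 30 minutes, then 1 mM peroxide for one minute. Quench and wash with 10 mM ascorbate, 5 mM Trolox and 10 mM azide, then lyse in RIPA with quenchers. Carry no-peroxide and no-APEX2 controls through blotting and capture, since polymer also precipitates contaminants. A concentrated suspension may work too, but check it against a pellet and remove free probe by size exclusion.

Label a parallel pellet with 0.05% saponin. A smear only after permeabilisation indicates poor probe entry, so try 1 to 2.5 mM biotin-phenol on intact vesicles. If both remain blank, assay lysed vesicles with Amplex Red, since detecting the fusion does not prove that it is active. Low activity may improve with about 5 µM hemin on the producer cells overnight. Good activity points to insufficient material, so check for pellet loss, load more and image separately from the cell lysate.

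To follow proteins labelled inside cells into vesicles, use a chase instead. Label, quench without azide, wash, and collect in fresh vesicle-depleted medium for 4 to 24 hours. Only a small fraction will be exported, so pool dishes and enrich before blotting, and check viability and calnexin to exclude labelled debris.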